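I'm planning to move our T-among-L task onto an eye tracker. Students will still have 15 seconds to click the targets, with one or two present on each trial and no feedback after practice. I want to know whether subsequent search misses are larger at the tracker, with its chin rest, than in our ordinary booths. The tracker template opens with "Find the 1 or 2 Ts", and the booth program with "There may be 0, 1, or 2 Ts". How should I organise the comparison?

My first job is to make those opening screens agree. Adding a camera leaves this the same search task, in which students promised a T look longer while empty-handed and find more lone targets than students told there could be none. They find both members of a pair about as often. If I ran the programs as they stand, the tracker score could be around three times the booth score, and I might blame the chin rest for a second-target problem that wasn't there.

I want to model people who know that something is present, so both programs will say "1 or 2". I'll match the spoken briefing too, and save the exact text for the methods. Then I'll allocate students to tracker or booth at random over the same weeks, with the same displays.

For each person I need three hit rates: easy T alone, hard T alone, and both Ts together. The score is the first multiplied by the second, minus the third. I'll plot all three before looking at the score. Fewer completed pairs from a similar baseline would suggest a real cost on two-target displays. A higher baseline with unchanged pairs would mean that the gap comes from lone targets.

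Wording is only the likely explanation for the difference between differently briefed groups, since recruitment period and project could also matter. To settle that for our task, I'd randomise the two sentences within the booths and count timeouts as 15 seconds. Longer searches on misses, a higher baseline and similar pair accuracy would show that our estimate depends on the sentence. More hits and false clicks without longer searches would point to readier clicking. Neither outcome would tell me which baseline is the true one.

The equipment comparison can go ahead without that extra experiment. I'll edit the booth screen before opening any sign-up slots.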